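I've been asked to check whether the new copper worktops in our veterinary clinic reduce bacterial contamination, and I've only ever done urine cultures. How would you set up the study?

I'd compare copper with similarly used ordinary worktops in the same clinic, measuring aerobic colonies per square centimetre.

- Choose about five matched pairs, or place steel sheets beside the copper, and clean them identically.
- Sample twice weekly for six weeks, at a fixed time before cleaning, recording use and last disinfection.
- Press 25 cm² tryptic soy contact plates containing disinfectant neutralisers onto dry surfaces for ten seconds.
- Incubate at 30 to 35 °C for 48 hours alongside an unused plate, then count blind.
- Compare log counts within pairs, treating repeat visits as repeated measures.

Pilot for a week first. If plates are overgrown, swab 100 cm² of both surfaces into a copper-quenching neutraliser and plate dilutions promptly, much like urine counts. Swabs can make copper look far more effective than contact plates do, probably because injured cells die during processing, so report your method and never pool the two. Check that the copper isn't lacquered or waxed, since that blocks its effect.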